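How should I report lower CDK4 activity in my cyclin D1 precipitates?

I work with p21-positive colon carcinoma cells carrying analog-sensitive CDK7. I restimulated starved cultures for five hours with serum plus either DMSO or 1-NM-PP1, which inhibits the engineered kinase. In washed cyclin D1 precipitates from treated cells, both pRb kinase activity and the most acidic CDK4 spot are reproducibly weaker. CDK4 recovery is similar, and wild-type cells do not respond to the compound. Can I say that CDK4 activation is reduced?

A hasty dismissal of this result as a pull-down artifact would throw away a real loss of activation. Your reading is right.

The concern with cyclin precipitates arises after palbociclib treatment. They can keep their T172 phosphorylation and activity even while cellular pRb phosphorylation falls, because that drug should wash away and apparently leaves active CDK4 p21-free. The decrease then appears in p21 precipitates.

You inhibited CDK7, the upstream activating kinase. That lowers T172 phosphorylation in cyclin precipitates too, and washing does not put the phosphate back. Your wild-type control also argues against an off-target effect.

Quantify it in the normal way. For each sample, divide the most acidic CDK4 spot by the total of all CDK4 spots. Divide background-corrected kinase activity by recovered CDK4. Express both values relative to the matched DMSO sample, and show the individual repeats with recovery and the wild-type control. You can then state that CDK7 inhibition reduces activation of cyclin D1-bound CDK4, without adding other precipitations.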